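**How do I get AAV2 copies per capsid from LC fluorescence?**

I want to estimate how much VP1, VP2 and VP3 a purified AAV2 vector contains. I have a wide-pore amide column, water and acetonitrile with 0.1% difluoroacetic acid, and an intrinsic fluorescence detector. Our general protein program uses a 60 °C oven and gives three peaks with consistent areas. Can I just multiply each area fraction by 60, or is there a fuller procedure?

**Best answer**

The biggest improvement comes before the arithmetic: bring the column down to about 25 °C. You are doing amide-HILIC, in which proteins partition into a water-rich surface layer. That process is thought to release heat, so a hot column retains them less, and AAV2's VP1 and VP2 overlap. The software then counts some VP1 as VP2. Their ratio can drop roughly twofold, enough to reverse the ranking, while VP3 looks normal and replicates remain excellent.

1. Equilibrate at 25 °C. On a 2.1 × 150 mm column, use 85% acetonitrile for loading, followed by a trial gradient of 64.5% down to 58.5% in 21 minutes at 0.1 mL/min. Make the run long enough to catch peaks that now arrive later.
2. Identify the peaks, which should elute as VP3, VP1 and finally VP2. A minor peak between VP3 and VP1 is likely to be modified VP3, so integrate it by itself.
3. Inject one sample at each of 25, 45 and 60 °C. Pick whichever resolves VP1 from VP2 best, provided recovery and carryover are satisfactory. One growing at the other's expense, with little change in their total, points to overlap.
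4. Apply copies = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with A for peak area and W for tryptophans per protein. Expect this approximate correction to reduce VP1:VP2 by about a fifth. It cannot unmix peaks.
5. Verify with deconvoluted intact MS, which tells coeluting proteins apart by mass. Add the extracted ion areas of every proteoform for each protein, then normalize to 60.
6. If you can neither resolve the pair nor check it independently, quote only their combined copies.

The evidence behind 25 °C is slim and does not cover colder settings, so repeat step 3 whenever you change serotype or column. MS ratios can also shift with temperature, and neither detector proves absolute composition. This temperature advice does not extend to reversed-phase separations.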